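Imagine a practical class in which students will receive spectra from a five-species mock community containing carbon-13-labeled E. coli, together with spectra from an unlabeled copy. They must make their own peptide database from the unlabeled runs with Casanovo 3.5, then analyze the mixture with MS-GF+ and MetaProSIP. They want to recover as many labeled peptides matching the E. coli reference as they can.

1. What should they do first with the predictions?

Keep only those scoring above 0.99, then search at a 1% spectrum-level false discovery rate.

2. Why not search more sequences and clean up later?

Loose databases admit same-mass variants that outscore E. coli peptides and take their spectra. If only top matches are stored, discarding a variant leaves its rival unrecovered.

3. Is the stricter filter worth its losses?

Yes. Some peptides disappear, but labeled reference matches rise overall by around a tenth relative to 0.95. They should choose 0.99.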